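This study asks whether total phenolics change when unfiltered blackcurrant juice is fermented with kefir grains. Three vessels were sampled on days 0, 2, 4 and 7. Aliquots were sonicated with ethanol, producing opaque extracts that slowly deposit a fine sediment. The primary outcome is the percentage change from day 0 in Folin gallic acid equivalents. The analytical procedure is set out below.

The sediment may hold reactive material, in a proportion that changes during fermentation. Removing it beforehand, by membrane or centrifuge, could lower values by up to roughly a third and bend the time course. We will therefore resuspend each extract, complete the Folin reaction, and only afterwards filter (0.22 μm nylon) for immediate reading at 760 nm. Calibrants and blanks will follow the same steps and schedule. As the loss is uncertain for blackcurrant, portions from days 0 and 7 will additionally be cleared before reaction to measure it.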